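A microscopist would naturally expect a membrane dye to reveal all of a cell's outline. Yet DiI can fill the thin tubules induced by an overexpressed protein poorly, possibly because it favors some membranes over others. Even with every group stained alike, the effect shrinks, because the treatment creates the very form that the method overlooks.

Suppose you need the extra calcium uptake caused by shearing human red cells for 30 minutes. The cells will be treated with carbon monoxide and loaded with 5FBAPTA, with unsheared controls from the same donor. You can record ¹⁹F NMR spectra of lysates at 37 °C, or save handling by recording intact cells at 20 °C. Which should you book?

Matched controls cannot correct for a product that escapes detection and grows with treatment. As overexpression makes poorly stained tubules, calcium entry makes a poorly visible species, probably a complex of protein, chelator and calcium. At 20 °C its peak merges with the baseline, so the effect of shear would read low. Whereas the microscopist changes labels, you can keep yours and change the recording conditions.

Book the warm lysates. Limited evidence puts about a third of the chelated calcium in this species, so measure it in every sample:

1. Wash in calcium-free saline, so that external calcium cannot bind after lysis, then freeze and thaw.
2. Record relaxed spectra at 37 °C.
3. Fit the areas at 0 ppm (F), 5.8 ppm (B) and about 7.3 ppm (P), preserving the broad P during baseline correction.
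4. Find total chelator by spiking with a known amount of its potassium salt.
5. Multiply by (B + P)/(F + B + P), subtract starting values, and compare with controls.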